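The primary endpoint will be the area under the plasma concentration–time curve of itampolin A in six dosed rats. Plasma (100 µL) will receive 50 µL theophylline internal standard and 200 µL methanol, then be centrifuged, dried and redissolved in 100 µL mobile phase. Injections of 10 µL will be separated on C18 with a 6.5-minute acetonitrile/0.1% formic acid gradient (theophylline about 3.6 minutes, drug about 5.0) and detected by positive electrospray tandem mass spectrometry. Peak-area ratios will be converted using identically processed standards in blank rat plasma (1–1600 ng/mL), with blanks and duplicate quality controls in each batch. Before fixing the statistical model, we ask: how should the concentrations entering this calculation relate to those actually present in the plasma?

The methanol and internal standard dilute each sample, but drying and redissolving return it to its original 100 µL. Some drug will be lost along the way. Because the standards are prepared in plasma and pass through the same steps, both the volume changes and the proportional losses are already built into the calibration curve.

The point that most needs thought is that theophylline elutes about 1.4 minutes before the drug, so it cannot be relied on to track ion suppression at the drug's retention time. For this to bias the result, however, plasma from the dosed rats would have to suppress either signal substantially differently from the blank rat plasma. Both are the same matrix from the same species, and both compounds elute well after the salts. Differences between animals should therefore add only modest scatter.

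We will accept batches with clean blanks and quality controls within the usual 15% of nominal. Samples above 1600 ng/mL will be diluted with blank plasma and rerun, and those below 1 ng/mL will be reported as below the quantification limit. Each rat will contribute one trapezoidal AUC, and the six values will be summarized on the log scale.

Within the calibrated range, the measured concentrations should equal the actual total plasma concentrations, bound plus free, to within ordinary assay error. They can enter the AUC calculation directly, with no correction for recovery or processing volume.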